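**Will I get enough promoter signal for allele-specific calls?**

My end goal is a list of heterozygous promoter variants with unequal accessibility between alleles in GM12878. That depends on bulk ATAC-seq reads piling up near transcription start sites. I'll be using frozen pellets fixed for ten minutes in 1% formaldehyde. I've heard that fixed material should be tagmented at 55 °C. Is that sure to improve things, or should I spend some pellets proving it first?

**Best answer**

You can rely on it for this material, so skip the pilot. In lightly fixed, frozen GM12878, tagmenting at 55 °C raises transcription start site (TSS) enrichment about 1.5-fold over 37 °C, and the gain holds across several buffers and Tn5 sources. Keeping the standard temperature gives away signal right where your variants sit. The standard exists for native nuclei, which lose enrichment at 55 °C.

You won't get back everything that fixation costs, and better enrichment doesn't guarantee a call at every variant, since each still needs enough reads covering it. You will also get more mitochondrial reads, so budget sequencing by usable nuclear reads. Coverage moves slightly away from enhancers toward promoters, which suits your list.

When the libraries come back, look at TSS enrichment and mitochondrial fraction alongside fraction of reads in peaks. That last number hardly moves with temperature in fixed nuclei.

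Tagment about 20,000 nuclei per replicate at 55 °C for 30 minutes, reverse crosslinks with SDS and proteinase K for 15 hours at 65 °C, and count alleles from those libraries.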